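A label that survives a journey can report its owner somewhere the owner never settled. Today's reading gave an example: in immunocompetent mice, a tumour's fluorescent protein collects on resident cells of the draining lymph node, whether or not cancer has spread. Scoring glow inflates metastasis, so only intact, label-filled tumour cells should count.

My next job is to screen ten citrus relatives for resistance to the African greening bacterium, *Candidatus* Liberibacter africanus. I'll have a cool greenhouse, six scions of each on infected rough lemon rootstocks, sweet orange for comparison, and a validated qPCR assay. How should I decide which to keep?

I too will be looking downstream of a steady source, where arrival can mimic establishment. The rootstock is my tumour, the scion stem my node, and bacterial DNA my fluorescence. Counting every positive could cost me resistant material. Unlike a microscope, though, qPCR can't show intact cells, so I need biological tests.

With the Asian species, stems on infected rootstocks can be positive to the tip, occasionally at control levels, while leaves stay negative and budwood transmits nothing. Import is the probable reason. For the African species that's only a suspicion, but I won't discard on stem Ct.

Borrowing the Asian timings, I'll test leaves for two years, graft tip budwood onto healthy sweet orange for testing at 12 and 24 months, and finally sample regrowth 30 days after cutting to 5 cm above the union. I'll keep whatever stays negative in all three while sweet orange turns positive.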